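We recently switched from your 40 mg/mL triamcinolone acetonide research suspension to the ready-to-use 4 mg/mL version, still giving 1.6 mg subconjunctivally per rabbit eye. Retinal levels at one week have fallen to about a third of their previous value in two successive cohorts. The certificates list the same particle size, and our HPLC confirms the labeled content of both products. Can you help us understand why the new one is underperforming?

The likeliest cause is injection volume. A 1.6 mg dose took 40 µL at 40 mg/mL but takes 400 µL at 4 mg/mL. With a slowly dissolving suspension, that could account for a threefold drop. Although a large bleb covers more sclera, it may lose more drug to conjunctival blood vessels and lymphatics, and it can leak through the needle track. With particle size and content matching, a product fault is unlikely.

I'd return to 40 mg/mL and give 40 µL, injecting slowly through a short tunnel and holding the entry closed for 30 seconds.

To confirm the cause or use your remaining stock:

- Blot the site after a 400 µL injection and assay the swab. Substantial drug confirms reflux, though a clean swab doesn't exclude spreading and faster clearance.
- Assay a dose expelled through your usual syringe and needle. Much less than 1.6 mg suggests settling, so resuspend and load immediately before each eye.
- Concentrate the stock by centrifuging aseptically, removing 90% of the volume as supernatant, and resuspending. Recheck content and clumping before dosing. If 40 µL of this restores retinal levels, that points to volume.

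If levels stay low at 40 µL of the concentrated material, compare the excipients, as a thinner vehicle may form a less compact depot. Analyze the two 400 µL cohorts separately from earlier ones, because equal doses in such different volumes aren't equivalent treatments.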